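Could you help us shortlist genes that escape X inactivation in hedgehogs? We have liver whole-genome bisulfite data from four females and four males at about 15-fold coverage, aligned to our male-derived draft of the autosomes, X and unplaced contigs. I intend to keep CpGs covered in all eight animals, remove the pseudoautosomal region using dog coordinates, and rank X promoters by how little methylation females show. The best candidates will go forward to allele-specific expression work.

First establish which of those promoters females actually possess. Your reference animal's Y may have been assembled into the X or an autosome, even in megabase blocks. Dog coordinates cannot show this, and your shared-coverage filter would erase most of the evidence while retaining any Y sites that attract mismapped female reads.

1. Return to unfiltered coverage, including zeros, and scale each animal by its autosomal depth.
2. Plot the female:male depth ratio in windows along all chromosomes, and average it per unplaced contig.
3. Read values near 2 as X-specific, near 1 as autosomal or pseudoautosomal, and under about 0.3 as candidate Y. Leave ambiguous windows unassigned, since true Y can exceed 0.3.
4. Check that candidates are covered in every male and depleted in every female, then confirm them by male-specific PCR.
5. Remove those blocks from both the X set and the autosomal baseline.

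Now apply your coverage filter and rank promoters within the measured X-specific regions. List pseudoautosomal genes separately, because both sexes carry two copies of them.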